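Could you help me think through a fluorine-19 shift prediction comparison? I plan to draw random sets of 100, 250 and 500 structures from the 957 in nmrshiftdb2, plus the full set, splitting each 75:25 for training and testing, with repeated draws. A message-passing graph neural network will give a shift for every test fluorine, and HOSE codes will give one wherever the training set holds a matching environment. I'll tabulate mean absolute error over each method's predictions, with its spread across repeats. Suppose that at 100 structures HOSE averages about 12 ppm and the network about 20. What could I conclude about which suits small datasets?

You could conclude that HOSE averages about 12 ppm on the fluorines it can match, but not yet that it suits small datasets better. The two errors are calculated over different sets of atoms.

The network must predict every test fluorine, whereas HOSE skips those with no matching environment. With only 75 training structures, that could be a substantial share, and the skipped atoms will tend to be the unfamiliar ones that the network also finds hardest. The comparison therefore favours HOSE, and repeated draws will simply reproduce that bias.

Whether it explains the whole gap depends on coverage. For illustration, if HOSE matches 70% of fluorines, a network scoring 12 ppm on those and 39 ppm on the rest would average about 20, despite being equally good wherever both answer. Such errors are plausible for a nucleus whose shifts span hundreds of ppm. If HOSE matches 98%, perhaps by falling back to very shallow environments, the remainder could hardly explain the gap and its advantage would be real.

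At each dataset size, report HOSE coverage and both methods' errors on the same matched fluorines, then give the network's error on unmatched ones separately. You could also give HOSE a fallback, such as the training mean, and score both on everything. If HOSE still wins on the shared atoms, you can recommend it for small datasets wherever a match exists.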